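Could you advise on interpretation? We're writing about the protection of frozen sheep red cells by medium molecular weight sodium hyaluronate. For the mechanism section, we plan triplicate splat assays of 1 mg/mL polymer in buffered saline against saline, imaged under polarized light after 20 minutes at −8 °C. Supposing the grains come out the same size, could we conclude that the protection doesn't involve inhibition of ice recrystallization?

Your conclusion would concern everything in the freezing vial, while your measurement would cover only some of its contents. A substance may act differently in company, so its failure in isolation leaves open what it does in the full mixture.

In your case the company is red cells. Hyaluronate can leave grain size unchanged in saline and still reduce it appreciably with sheep cells at around 8% hematocrit. The negatively charged cells may push the negatively charged polymer toward the ice, although that is just a hypothesis. You would risk excluding an activity that your assay had no chance to show. All you could write is that the polymer alone showed no detectable inhibition, and that activity with cells remains untested.

To go further, add washed cells in saline and washed cells with polymer, at matched density, to your two groups. Include the hematocrit you actually freeze, since an effect at 8% needn't hold in a thinner suspension. Compare the polymer-to-control grain size ratio with cells against the ratio without them, and check all four groups in a sucrose sandwich assay. If only the combination is active, report inhibition in the presence of cells that may contribute to protection. If it too is inactive at your working density, you have much better grounds for rejecting the mechanism.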